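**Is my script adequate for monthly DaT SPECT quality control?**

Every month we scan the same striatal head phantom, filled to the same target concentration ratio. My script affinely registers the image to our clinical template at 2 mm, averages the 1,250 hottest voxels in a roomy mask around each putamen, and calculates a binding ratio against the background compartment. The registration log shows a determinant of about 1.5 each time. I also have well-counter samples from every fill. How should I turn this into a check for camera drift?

**Best answer**

Your script is suitable, and you can keep the count at 1,250.

A fixed count causes trouble when you compare people with different head sizes. Human striatal volume increases only as roughly intracranial volume^0.4, so affine registration gives small-headed patients outsized striata. The selected voxels then come from a hotter core, pushing the ratio up. For those comparisons, you would use round(1250 × DET^0.6) voxels, DET being the native-to-template determinant.

You are scanning one phantom repeatedly. Its shell and inserts never change size, so they receive the same enlargement and you sample the same fraction every month. There is no variation in head size that could masquerade as drift.

Set up an ordinary control chart as follows.

1. Hold the collimator, orbit radius, energy window, total counts and reconstruction settings constant. Position the phantom reproducibly and check for air bubbles.
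2. Run your current script and view the registration. If the determinant suddenly changes, look for a failed fit or a wrong pixel size.
3. For each side, calculate the measured ratio as (mean of the 1,250 hottest voxels / background mean) − 1.
4. From the well-counter samples, calculate the true ratio as (putamen concentration / background concentration) − 1, with both concentrations decay-corrected to the same time.
5. Divide the measured ratio by the true ratio, so that small filling differences are not blamed on the camera. Expect a result below one because of limited resolution.
6. Establish a baseline mean and standard deviation from repeated independent fills while the camera is known to be working properly.
7. Plot each month's result with warning lines at two standard deviations and action lines at three.

If you see an outlier or a sustained shift, check the fill and positioning first, then uniformity, energy peaking and center of rotation.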